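In multielectrode recordings from isolated mouse retina, synaptic blockade with 10 s light steps can miss about two thirds of putative intrinsically photosensitive retinal ganglion cells (ipRGCs). In retinas with red-shifted cones, a drug-free, cone-matched spectral test can find these units yet miss most blockade-positive ones, so either test alone can undercount.

Many of the extra responses depend on melanopsin. Blockade may favour M1 cells, and the weaker melanopsin currents of other subtypes may only modulate synaptically driven firing. Alternatively, the extra units may receive melanopsin signals indirectly. In general, spike recordings cannot reveal currents too weak to change firing, so a negative result does not exclude melanopsin.

For wider coverage, use both tests. These settings are a workable recipe.

1. Prepare melanopsin-high and melanopsin-low spectra matched for cones, both bright enough that transient rod saturation is expected.
2. Before adding drugs, interleave ten 10 s steps of each from darkness, 80 s apart. Pass units with greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) and no equivalent onset increase.
3. Apply 80 µM DNQX and 130 µM DL-AP4. Give ten 10 s steps of 460 nm light, 90 s apart, at 15.7 log melanopsin-effective photons/cm²/s. Pass units whose peak firing, in a 10 s window sliding from onset to 15 s after offset, exceeds the 10 s pre-step baseline (t-test, p < 0.0025).
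4. Count units passing either test as putative ipRGCs, and report the groups separately. Requiring both discards nearly all of them.

The spectral test adds about 30 minutes and more false positives. Limited data suggest that roughly a third of positives from each test could be false. Estimate that share with melanopsin knockouts, which also expose rod and cone artefacts.

This pattern occurs in red-cone Opn1mwR mice and shouldn't be assumed with longer steps or native cones. Native M-opsin overlaps much more with melanopsin, so those retinas need fresh validation.

Results differ between labs, so check yours. Run both tests in a few retinas, add 60 s steps under blockade, and shuffle the high and low trial labels to estimate chance passes. If spectral-only units do not exceed chance, drop that test. If longer steps recover most of them, lengthen the blockade steps. Otherwise, keep both tests.

Cone matching is unnecessary in retinas without functioning rods and cones, or when a validated reporter and recorded photocurrents already identify the cells. Use blockade alone if you need cells that respond without glutamatergic rod and cone input and make no claim to completeness. If coverage matters and you have calibrated spectra, pilot both tests and accept units passing either.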